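A biochemist naturally assumes that a protein which binds heme will do so within minutes. Yet a TANGO2-family protein can need hours to show the telltale absorbance peak with oxidised heme, possibly because it prefers the reduced form. A prompt scan records no binding.

Morpholinos, which make cells skip a segment of RNA, act within days in flat cultures. In lab-grown retina their effect can build for weeks, perhaps partly because entry is slow, so an early test rejects a useful molecule. In both cases, a timetable made for quick responders turns lateness into apparent inability.

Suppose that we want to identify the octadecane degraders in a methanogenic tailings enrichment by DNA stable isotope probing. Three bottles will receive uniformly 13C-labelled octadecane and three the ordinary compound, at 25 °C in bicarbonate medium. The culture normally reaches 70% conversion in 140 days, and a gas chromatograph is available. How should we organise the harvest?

Our only timetable comes from one condition and would be applied to another. If the second is slower, a single observation cannot distinguish unfinished from incapable. Ordinary octadecane corresponds to the flat culture and labelled octadecane to the retina, so day 140 might yield little heavy DNA and leave real degraders unidentified.

The grounds for suspicion come from hexadecane, which methanogenic cultures can degrade one to two months later when it is uniformly labelled, although ordinary carbon isotope effects are only a few percent. The cause is unknown, and for octadecane the delay is a likely risk that your own curves must settle.

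Allow up to 280 days, and follow methane in both treatments. Subtract the methane from substrate-free controls and divide by the theoretical yield, 13.75 moles per mole of octadecane. Harvest each treatment at 70% conversion, and compare their gradients even if the bottles differ in age.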